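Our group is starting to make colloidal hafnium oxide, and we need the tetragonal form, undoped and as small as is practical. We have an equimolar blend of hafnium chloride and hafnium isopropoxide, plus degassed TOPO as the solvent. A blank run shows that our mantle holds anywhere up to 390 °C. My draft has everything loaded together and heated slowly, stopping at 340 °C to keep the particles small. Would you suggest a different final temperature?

What matters most is the temperature at which the powder goes in. Slow heating of the whole mixture to 340 °C produces monoclinic rods, whereas dropping that same blend into TOPO already at 340–390 °C produces tetragonal dots. Preheat the solvent by itself under argon and add the solids in one portion with vigorous stirring. Use a shield and hood, because flammable, corrosive vapors can surge. Since you want small particles, choose 390 °C, which retains the phase and trims the diameter by roughly half a nanometer. Verify the product by diffraction.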